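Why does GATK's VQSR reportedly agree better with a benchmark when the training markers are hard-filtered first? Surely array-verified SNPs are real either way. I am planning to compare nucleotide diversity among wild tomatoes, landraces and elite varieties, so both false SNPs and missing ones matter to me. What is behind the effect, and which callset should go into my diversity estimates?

The cause hasn't been settled. The effect itself holds in at least one chromosome region of wild and domesticated tomato: with cleaned markers and a slightly higher prior, SNPs on which methods disagree better match a hard-filtered benchmark's clusters and linkage disequilibrium (LD) decay.

Real SNPs can be poorly called, and these might teach the model to tolerate artifacts. Or cleaning might simply favour the easily mapped sites in that benchmark, sacrificing real wild variants. Uncleaned training passes about a quarter more SNPs, probably through additional false calls, so the choice matters for diversity.

Delete markers with QD < 2, FS > 60, MQ < 40 or SOR > 3 in your joint calls. Use what remains as training and truth at a 95% prior, and filter the raw calls at the 99.9% tranche.

Then rerun with uncleaned markers and otherwise identical settings. Compare LD at the added SNPs with LD at shared SNPs of similar frequency and missingness. Keep the additions if they are abundant, look as good, and a few from wild samples validate. Otherwise, calculate diversity from the cleaned callset.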